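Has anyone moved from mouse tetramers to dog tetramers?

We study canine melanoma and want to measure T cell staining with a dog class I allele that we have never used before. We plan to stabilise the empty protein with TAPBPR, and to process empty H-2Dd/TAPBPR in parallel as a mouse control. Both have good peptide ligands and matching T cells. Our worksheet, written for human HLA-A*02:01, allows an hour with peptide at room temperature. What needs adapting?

**Accepted answer:** A same-day experiment could make your T cells look like poor binders when the reagent is simply unfinished. HLA-A*02:01 can shed TAPBPR in an hour, but your mouse control needs longer. H-2Dd takes up even excellent ligands slowly, keeps the undisplaced chaperone through repeated washes, and then needs roughly two to three times the dose to stain half-maximally. Evidence for the size of that shift is limited, and you will have to measure how the dog allele behaves.

First establish that the empty canine molecule binds TAPBPR at all. Then leave both alleles overnight at 4 °C with ten peptide molecules for every MHC monomer. Block the tetramers for an hour at room temperature with a tenfold molar excess of biotin, and rinse each separately on a 100 kDa concentrator with around 1,000 volumes of PBS.

Compare each retentate with its peptide-free counterpart on a denaturing gel, and require complete loss of TAPBPR at about 45–50 kDa before titrating on cells. Adopt a shorter canine incubation only if a time course shows the band vanishing sooner.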